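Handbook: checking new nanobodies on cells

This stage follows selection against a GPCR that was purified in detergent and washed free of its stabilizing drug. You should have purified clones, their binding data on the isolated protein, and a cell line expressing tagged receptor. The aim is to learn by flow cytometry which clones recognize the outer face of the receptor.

Stain every clone with and without receptor ligands before rejecting any.

1. Run vehicle, each exact drug used in expression or purification, an agonist, and two other dissimilar antagonists separately. Some extracellular binders need a particular drug, often the one you washed away.
2. Preincubate at 10 µM and keep 5 µM through staining, washes, and acquisition, so the pocket stays filled. Weak ligands need more.
3. Include ligand-matched, receptor-negative cells to reveal nonspecific staining.
4. Mark consistent negatives unassigned and test permeabilized cells, because absent staining does not establish an intracellular epitope.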